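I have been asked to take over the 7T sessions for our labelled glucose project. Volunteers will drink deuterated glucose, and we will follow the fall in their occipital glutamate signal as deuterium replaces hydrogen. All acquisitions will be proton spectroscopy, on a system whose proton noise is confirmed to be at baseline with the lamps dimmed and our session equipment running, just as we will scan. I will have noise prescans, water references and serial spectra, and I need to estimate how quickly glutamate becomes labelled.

Deuterated glucose at 7T makes me think about the room lighting. It can add noise to the receive channels during deuterium imaging, at about 46 MHz, and turning it off at the main breaker reduces that noise. The ordinary switch probably leaves some behind. That comes from a single room and head coil, with no established cause, but if I were receiving deuterium I would ask facilities about safely cutting the circuit.

What am I actually receiving, though? The deuterium is in the drink, and every signal I record comes from protons, at about 300 MHz. The different frequency would not settle things alone, since the reach of the effect to other nuclei is an open question. What settles it is that our proton noise is at baseline with the lighting and equipment as they will be during scanning. There is no excess for the breaker to remove, so I can follow the normal routine.

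First, I will screen and position the volunteer, check the intercom and call button, dim the lamps to the usual setting and shut the RF door. I will use our usual session equipment, since that is the arrangement the baseline covers.

Next, I will place the occipital voxel, shim, and calibrate transmit power and water suppression. I will collect the noise prescan, water reference and starting spectrum before the glucose is given.

After the drink, I will verify the voxel position and shim, then repeat the spectra with unchanged acquisition settings, watching for motion and frequency drift.

Finally, I will combine the channels, align frequency and phase, and fit glutamate at each time point. Its decline from the starting value will give me the labelling curve from which to estimate the rate.

I will book the sessions as planned, with the lamps dimmed and the breaker left on.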